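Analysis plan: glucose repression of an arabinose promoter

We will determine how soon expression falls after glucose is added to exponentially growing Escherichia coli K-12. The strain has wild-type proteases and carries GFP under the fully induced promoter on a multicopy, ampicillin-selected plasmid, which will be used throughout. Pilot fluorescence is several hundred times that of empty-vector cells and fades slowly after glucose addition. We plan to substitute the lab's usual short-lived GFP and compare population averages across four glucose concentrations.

First, match the degradation tag to the copy number at which the reporter will be measured. Tags that work on plasmids can fail in a single chromosomal copy, where even the intermediate ssrA tag AAV can erase a strong promoter's signal, probably because the small protein supply is destroyed before it matures. Such reporters should start with the slower ASV, especially if they use mNeonGreen, which reaches a half-life of about an hour with it. Our reporter is bright GFP and stays on a multicopy plasmid, the setting behind most published half-lives. We will therefore use AAV as usual.

Second, we will grow the tagged strain alongside untagged GFP on the same backbone and nonfluorescent empty-vector cells. These controls establish the cost in brightness and the margin above background. The host has ClpXP, which AAV requires. If only the tagged strain is dark, we will weaken the tag.

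Third, we will measure decay ourselves, since reports from different laboratories do not fully agree. After confirming drug sensitivity, we will stop translation with chloramphenicol and spectinomycin and record fluorescence and optical density every ten minutes for three hours. Readings will be corrected for background and divided by optical density. The half-life will be the time at which the ratio of tagged to untagged signal reaches half its initial value.

Fourth, we will repeat that assay in any other growth phase the experiment enters. We will also wash out the arabinose to verify that fluorescence follows a known shutoff.

Finally, we will plot corrected fluorescence per unit optical density for each glucose concentration against a culture given no glucose. We will report when the curves separate, together with the reporter's half-life, which limits the time resolution. Because the outcome is a population average, no assessment of cell-to-cell variability is needed.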